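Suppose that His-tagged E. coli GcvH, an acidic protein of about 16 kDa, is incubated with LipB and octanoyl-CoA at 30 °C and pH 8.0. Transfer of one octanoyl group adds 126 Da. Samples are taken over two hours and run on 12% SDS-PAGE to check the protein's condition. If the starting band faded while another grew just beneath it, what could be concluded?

Any interpretation of this gel rests on translating position into mass, and the protein is both small and acidic. Such proteins bind SDS poorly, so their mass is an unreliable guide to how far they travel. A band that moves down need not have lost anything.

Here, reasoning from mass says that a gain of under 1% should be invisible, and that anything faster must be a fragment. A student would diagnose proteolysis and discard a working reaction.

In fact, octanoylated GcvH runs visibly ahead of the apo protein on 12% SDS-PAGE, and the pair is more distinct there than on a 12% native gel. Why it does so is unknown. The supposed pattern is therefore what successful transfer looks like. Quench each aliquot directly in SDS loading buffer, to 1× final, and run it beside apo protein and a no-enzyme incubation, both of which should lack the new band. Confirm the gain of 126 Da by intact mass on the endpoint sample, and read the lower band as product.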